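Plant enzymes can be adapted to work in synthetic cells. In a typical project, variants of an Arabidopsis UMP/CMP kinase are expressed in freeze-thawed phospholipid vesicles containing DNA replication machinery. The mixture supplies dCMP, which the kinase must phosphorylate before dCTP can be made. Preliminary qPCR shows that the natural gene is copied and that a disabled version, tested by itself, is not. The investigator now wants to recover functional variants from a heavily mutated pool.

The product that links this enzyme to its gene is a small, freely dissolved nucleotide. Its charge does not guarantee that it stays where it was made. A bilayer can support excellent expression and replication while letting producers supply inactive neighbors, and diluting to one template per vesicle leaves that route open. The membrane must therefore be chosen with both populations present.

Begin with 30 mol% cholesterol, which tightens lipid packing. For 10 mg of lipid, combine 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. Prepare a reference with the same phospholipid proportions and no cholesterol.

For each membrane, load the natural and disabled genes into separate batches. After the final thaw, incubate each batch alone and in an equal mixture, all in replicate and with DNase outside. Separate loading is essential, because premixed DNA can place both genes in one vesicle and imitate nucleotide sharing.

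Measure each gene by specific qPCR at the beginning and end. Its amplification is A = E^(Ct_start − Ct_end), with E the amplification factor per cycle. Cross-feeding appears as greater amplification of the disabled gene in the mixture than alone. Enrichment is A_active/A_inactive within the mixture.

Adopt the membrane that enriches best while yielding enough active DNA. If cross-feeding is still strong, consider sequestering or diluting the escaped product, then repeat the test. Next, verify enrichment using premixed templates, lowering the DNA concentration if it falls. Allow several library rounds, since each multiplies the active-to-inactive ratio by approximately the enrichment factor.

The recipe rests on narrow evidence from a different kinase, with leakage inferred from replication. Expect partial suppression, and let your own comparison judge the cholesterol level. Where the product is a protein or remains bound inside the vesicle, cholesterol may be unnecessary.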